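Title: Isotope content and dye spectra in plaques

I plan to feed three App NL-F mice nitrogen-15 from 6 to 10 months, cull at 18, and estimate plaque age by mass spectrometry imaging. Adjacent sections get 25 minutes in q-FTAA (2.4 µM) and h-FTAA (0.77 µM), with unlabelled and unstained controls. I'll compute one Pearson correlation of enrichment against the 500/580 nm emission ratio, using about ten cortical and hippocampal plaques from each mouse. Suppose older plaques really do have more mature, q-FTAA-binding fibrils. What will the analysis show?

Plaques begin forming in these mice towards the end of the labelling period, so the oldest incorporate the most nitrogen-15, and later ones contain little. Mature fibrils bind q-FTAA, which emits near 500 nm, while h-FTAA also stains less mature material and contributes the 580 nm signal. Both measurements should therefore rise with plaque age.

Could pooling three mice create or hide the trend? Differences between animals would have to rival the spread among plaques within each. Here the mice share a genotype, feeding schedule, age and staining protocol, and both measurements are ratios. Each brain should also contain plaques ranging from strongly labelled to nearly unlabelled, so modest animal offsets should mostly add scatter. Colouring the points by mouse will display this, although the pooled p-value will be somewhat optimistic because plaques share animals.

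The analysis should show a positive correlation, with older, more enriched plaques having higher 500/580 nm ratios and younger plaques being relatively dominated by h-FTAA emission.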